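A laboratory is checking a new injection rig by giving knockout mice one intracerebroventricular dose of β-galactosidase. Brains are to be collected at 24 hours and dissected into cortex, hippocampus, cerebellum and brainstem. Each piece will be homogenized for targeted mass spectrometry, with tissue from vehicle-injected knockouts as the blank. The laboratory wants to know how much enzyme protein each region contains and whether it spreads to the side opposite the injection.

Keep the 24-hour collection and compare regional concentrations in the ordinary way. The reason follows from what generates the signal.

Enzyme in a piece of brain may lie around vessels, between cells or inside them. Homogenization pools these compartments, so the measured amount is their sum. Movement from one compartment to another within the piece leaves that sum unchanged. The signal therefore requires only that enzyme has reached the region, and such spread occurs within a day.

An activity stain scored in neurons depends on just one part of the sum, and that part builds slowly. After a single dose, it calls for collection at 48 hours or later, because earlier sections may show little except perivascular colour. This laboratory is measuring total protein in homogenates, so the neuronal delay does not affect its question.

The procedure follows directly.

1. Collect every brain at 24 hours with the same perfusion procedure, so that time and washout are comparable.

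2. Separate the injected and opposite sides, dissect along consistent boundaries and weigh each piece. Clean the tools between pieces to avoid carrying enzyme across.

3. Homogenize and digest the samples identically, adding a fixed amount of labelled internal standard.

4. Prepare a calibration curve by adding known amounts of enzyme to knockout homogenate. Use the vehicle samples to check for interfering signal.

5. Convert each sample's signal ratio to an amount, and scale it for the fraction of the homogenate analysed. The regional concentration is C = A/m, where A is the amount in the whole piece and m is its mass.

6. For each mouse and region, divide the concentration on the opposite side by that on the injected side. Provided both are quantifiable, a ratio near one indicates even spread.

Report the values as regional enzyme content one day after injection. They do not identify the cells holding the enzyme, and checking the rig does not require them to.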